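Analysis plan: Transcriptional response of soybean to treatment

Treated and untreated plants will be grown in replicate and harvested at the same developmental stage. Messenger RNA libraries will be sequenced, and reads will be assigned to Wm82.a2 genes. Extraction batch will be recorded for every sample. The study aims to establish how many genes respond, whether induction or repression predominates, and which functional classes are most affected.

Before testing, we will identify the ribosomal DNA segments that this annotation presents as ordinary genes. There are dozens, and unequal residual rRNA could carry them through routine statistical and abundance filters as one block, inflating either induction or repression.

Models will be flagged if they overlap barrnap predictions or match nuclear or organellar rRNA at approximately 90% identity across 100 bases. Uncertain matches will be reviewed manually. Ribosomal protein genes will remain in the analysis as their own class.

The primary analysis will exclude flagged models before normalization and use one entry per locus. A parallel analysis will retain them, and both sets of directional totals will be reported. Functional percentages will come from the primary analysis. Because this safeguard has not been formally evaluated, the paired totals will show how much it matters here.

Each library's share of rRNA reads will be plotted by treatment and batch, and hits that follow it within groups will be reexamined. We will attribute an rRNA difference to treatment only after independently assaying unselected RNA.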